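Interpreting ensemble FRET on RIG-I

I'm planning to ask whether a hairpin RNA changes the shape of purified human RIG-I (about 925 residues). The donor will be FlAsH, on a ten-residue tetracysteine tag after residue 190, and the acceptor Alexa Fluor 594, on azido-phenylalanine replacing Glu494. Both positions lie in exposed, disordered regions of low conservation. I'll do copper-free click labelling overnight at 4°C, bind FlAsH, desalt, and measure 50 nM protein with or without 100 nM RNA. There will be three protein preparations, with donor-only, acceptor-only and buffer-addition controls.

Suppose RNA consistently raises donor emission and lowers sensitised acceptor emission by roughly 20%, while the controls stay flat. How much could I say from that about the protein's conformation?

Opposite changes in donor and acceptor are what you would expect from reduced energy transfer. Provided your single-dye controls also receive RNA, their flatness argues against direct quenching or enhancement, and protein loss would lower both signals. Transfer between molecules is unlikely too: at 50 nM they are roughly 300 nm apart, against a Förster radius of roughly 5–6 nm, so it would require substantial pre-existing association.

Dye rotation could change transfer without changing distance, particularly as FlAsH is held rigidly by its tag. However, a 20% donor rise requires the transfer rate to fall by about a third if efficiency starts near 0.5. With both sites in disordered segments and the acceptor on a flexible linker, orientation alone is unlikely to do that.

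Overnight labelling also lets the cyclooctyne react with cysteines. That reaction is roughly hundreds of times slower per site than the azide reaction, though RIG-I offers many cysteines. I would expect a minority of misplaced acceptors, which would blur the size of the change without generating an RNA response themselves. Labelling protein without the azide would measure that fraction.

Finally, the signal averages over bound, unbound and incompletely labelled molecules. With a Kd of a few nanomolar, plausible for a good hairpin ligand, 100 nM RNA occupies over 90% of your protein, while a Kd of 100 nM gives about 45%. An efficiency drop from 0.5 to 0.4 would nominally mean only 7% more distance, but a much larger movement in a subset could look identical.

You can reasonably conclude that RNA changes RIG-I's conformation, most likely increasing the average separation between the region just after the CARDs and the helicase site at 494. That is consistent with CARD release. It does not establish a distance, the fraction of molecules moving, or signalling activation.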